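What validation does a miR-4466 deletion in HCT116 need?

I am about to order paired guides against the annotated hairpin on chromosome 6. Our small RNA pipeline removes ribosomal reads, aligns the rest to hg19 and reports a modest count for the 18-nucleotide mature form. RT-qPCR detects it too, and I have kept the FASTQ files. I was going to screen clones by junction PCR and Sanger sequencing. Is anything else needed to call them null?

The length stands out, especially with hg19. Expected chance matches are about 2G/4^L for genome size G and length L, giving roughly 0.09 for a human 18-mer. That assembly lacks most ribosomal DNA (rDNA), and miR-4466 also matches the rDNA 5′ external transcribed spacer. A perfect edit leaves hundreds of those copies, so you need to measure mature RNA before calling anything null. I would proceed as follows.

1. Search T2T-CHM13 using just the mature sequence. The whole hairpin can miss matches with different flanks.
2. Rerun your FASTQ files without the ribosomal filter, keeping multimappers. Count against a small reference holding the chromosome 6 locus, housekeeping controls and one entire rDNA unit (about 45 kilobases, intergenic spacer included). All the repeats pile onto that unit, so its coverage is not a per-copy rate.
3. Inspect stranded nascent data at each candidate, using PRO-cap for starts and PRO-seq for 3′ ends. Look for boundaries that fit your RNA and reads that continue into distinguishing flanks.
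4. Expect ribosomal precursor to drown out run-on signal in this spacer. Turn to NET-seq made with α-amanitin and rRNA depletion, and look for repeatable peaks of about 50 nucleotides over predicted hairpins. Check their edges in a second cell type.
5. Estimate what will remain as mature output from other loci divided by total mature output. Do not substitute copy numbers, because many repeats are silent and their number varies. Even intense transcription only makes a locus a candidate.
6. Above all, compare mature miR-4466 in sequence-confirmed clones and parental HCT116, with a synthetic RNA pool lacking it as the blank. Depleting Drosha or Dicer cannot replace this, since rDNA-matching RNAs often persist without them.

Whether miR-4466 survives this deletion is still open, and labs have mixed findings on rDNA origins generally. An annotated gene can be the real supplier despite an rDNA match, so let step 6 decide for your cells.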